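An autophagy researcher naturally assumes that two alanine substitutions in a docking motif stop a protein binding its six ATG8 partners. Yet the mutant can lose one and keep most others, possibly through flanking contacts, so its function falsely looks independent of binding. A nominally disabled part can still do enough to mislead.

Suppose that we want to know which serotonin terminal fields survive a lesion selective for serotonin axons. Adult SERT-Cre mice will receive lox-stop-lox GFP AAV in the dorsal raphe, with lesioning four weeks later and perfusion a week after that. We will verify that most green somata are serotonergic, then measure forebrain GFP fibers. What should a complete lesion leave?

Answering "nothing" treats a disabling modification as absolute, when any remaining activity will raise the baseline. The stop cassette corresponds to the alanines, and expression in the raphe's plentiful non-serotonergic neurons to the retained binding. Their axons escape the lesion, so expect some green fibers, easily mistaken for resistant serotonin axons.

Cre-dependent AAVs, FLEX included, leak. Even with a largely specific injection site, roughly 1–10% of labeled ascending axons can be non-serotonergic before any lesion. Co-stain every terminal field for GFP, the serotonin transporter (SERT) and serotonin. Map a field as surviving only where either marker follows the green fiber through successive confocal planes, and list GFP-only fibers as unconfirmed.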